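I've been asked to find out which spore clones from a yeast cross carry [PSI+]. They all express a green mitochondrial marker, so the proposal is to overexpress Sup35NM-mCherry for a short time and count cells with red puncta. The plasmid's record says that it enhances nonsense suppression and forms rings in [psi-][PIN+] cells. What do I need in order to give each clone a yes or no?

Above all, I need a different red tag. Sup35NM-mCherry usually stays diffuse in [PSI+] cells, so my noes would mean very little. The plasmid's record doesn't help, because this fusion does both of those things while failing to show existing aggregates.

With green occupied, I'll take Sup35NM-TagRFP-T with a Leu-Asp linker. It gives GFP-like foci, although the evidence is images from one background. To check it in ours, I'll run it beside Sup35NM-GFP in related [PSI+] and [psi-][pin-] strains lacking the mitochondrial marker. It passes if it shows foci about as often as GFP in the first and stays diffuse in the second. If neither fusion shows foci, I'll check my induction and the positive's status.

Those controls then go beside the spore clones, along with a [psi-][PIN+] strain, since TagRFP-T fusions of Sup35NM can also start new rings or dots. Where the markers allow, I'll confirm in uninduced cells that suppression is lost after three passages on 4 mM guanidine hydrochloride.

I'll score the clones with TagRFP-T once it passes that comparison.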